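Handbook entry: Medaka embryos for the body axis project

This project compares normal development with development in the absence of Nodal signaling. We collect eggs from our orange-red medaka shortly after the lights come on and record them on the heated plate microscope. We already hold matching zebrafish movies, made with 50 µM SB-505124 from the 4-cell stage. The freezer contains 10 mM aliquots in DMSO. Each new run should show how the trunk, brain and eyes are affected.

Do not reuse the zebrafish schedule. Medaka exposed before the blastula stage are reported to disintegrate, for unknown reasons.

1. Tease the eggs apart with forceps and leave the chorions intact. The drug works without their removal.
2. Place them in a 24-well plate at 28 °C, with 1 mL per well of 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Include no inhibitor, because they must pass through cleavage unexposed.
3. **Confirm stages 10–11 before dosing.** This step matters most. Blastulae appear roughly 6–8 hours after fertilization, but collection time is an imperfect guide, so inspect each egg and remove younger ones. Do not delay until gastrulation, when Nodal will already have acted.
4. Mix 0.75 µL of stock into each treatment well for 7.5 µM, and do not wash it out. For other volumes, multiply final volume by final concentration and divide by stock concentration. Despite their tough chorions, medaka need only about a seventh of the zebrafish dose.
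5. Give sibling wells the same amount of DMSO, so that solvent effects and poor eggs can be recognized.
6. Photograph every 5 minutes at 28 °C from about 8 to 45 hours after fertilization. Finish the run even if embryos look normal, since yolk, oil droplets and filaments obscure defects until late segmentation.
7. Score intact embryos for somite loss, severe central nervous system defects and cyclopia, which is common but not universal. Log disintegration separately, because it is not the intended phenotype.
8. If only treated embryos break up, review their dosing stage first. If they survive with mild defects, change the concentration and retain the blastula start.

These conditions derive from a single strain and laboratory and may not be optimal. For a new line, test several stages against several doses, then adopt a stage that preserves survival and the lowest consistently effective dose.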